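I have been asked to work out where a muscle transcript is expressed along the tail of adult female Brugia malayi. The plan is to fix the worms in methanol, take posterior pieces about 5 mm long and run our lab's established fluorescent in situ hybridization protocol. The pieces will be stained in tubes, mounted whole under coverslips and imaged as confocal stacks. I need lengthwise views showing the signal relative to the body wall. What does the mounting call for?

Thin, fixed filarial pieces and lengthwise views make me think of re-embedding onto flattened OCT. That step belongs to cryosectioning, where people's experience at the bench is that it makes intact longitudinal sections easier to collect. It probably helps by bringing the worm parallel to the blade, although better support from fresh OCT is also possible.

My pieces are mounted whole, and my sections are optical. No blade travels along the worm, so there is no thin slice to tear and no need for a frozen matrix to hold one together. If a piece lies at a slight slope, it simply appears at different depths in the stack, and I still have the tissue. Neither proposed reason for re-embedding has anything to act on here.

The job therefore needs only what the lab already does. I will fix and hybridize the pieces in tubes, mount them whole under coverslips, collect the usual confocal stacks, and read the position of the signal against the body wall in the lengthwise views.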